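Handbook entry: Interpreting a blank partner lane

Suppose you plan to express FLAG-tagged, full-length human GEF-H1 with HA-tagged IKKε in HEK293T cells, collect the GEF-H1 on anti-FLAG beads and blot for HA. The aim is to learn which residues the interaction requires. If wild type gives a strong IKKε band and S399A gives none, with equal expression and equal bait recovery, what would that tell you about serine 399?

It would show that the substitution disrupts binding in cells, which falls short of showing that the serine is required. In this system, S399A raises phosphorylation at the distant inhibitory site S886, and binding is lost at least partly for that reason. The S399A/S886A double mutant binds IKKε, so S399 is not essential. Follow these steps whenever a mutant loses binding and the protein has a known inhibitory site.

1. Prepare wild type, the motif mutant, the inhibitory-site alanine mutant and the double. Here the mutants are S399A, S886A and S399A/S886A. The double matters most, because it tests the motif mutation when the inhibitory site cannot be phosphorylated.

2. Precipitate all four in one experiment, so that they share the same lysis, washes and exposure.

3. Blot the precipitates for FLAG, HA and phospho-S886, using a site-specific antibody for the last. Equal FLAG bands say nothing about how heavily the bait is phosphorylated.

4. Divide the partner and phosphorylation signals by precipitated bait, so that uneven recovery cannot pass for an effect.

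5. Compare each single mutant with wild type, and the double with S886A. S886A increases binding even with S399 intact, so judging the double against wild type could hide a remaining defect.

6. Read binding and phosphorylation together. If the motif mutant is more phosphorylated and the double matches the inhibitory-site mutant, the loss points to regulation. Partial rescue means that the residue is not essential but may contribute. Rescue without a rise in phosphorylation suggests compensation for a separate defect. No rescue leaves a lost contact, misfolding and another regulatory site all possible.

7. Repeat the comparison if you change protein, cell type or expression level, since the effect may not carry over.

If any binding returns in the double, record the residue as not essential for binding.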